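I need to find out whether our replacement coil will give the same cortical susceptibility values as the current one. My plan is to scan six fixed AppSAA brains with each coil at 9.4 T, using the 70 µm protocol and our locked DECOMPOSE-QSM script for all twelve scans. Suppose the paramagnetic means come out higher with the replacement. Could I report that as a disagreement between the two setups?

Higher paramagnetic values in identical amyloid cortex make me think of voxel size. Downsampling this kind of scan and reprocessing it pushes the paramagnetic mean up and the diamagnetic magnitude down. I would have to deal with that if one coil's data were going onto a coarser grid.

But all twelve scans will be at 70 µm, with one script. Each brain also serves as its own reference, so plaque size and load are the same on both sides. A resolution mismatch cannot account for a difference here, and I have no cross-resolution adjustment to make.

What I need is an ordinary agreement analysis. I'll alternate which coil goes first, keep sample temperature and orientation steady, and use the same cortical regions without prominent vessels or artifacts. Then I'll subtract the current coil's value from the replacement's for each brain and calculate the mean difference with its confidence interval.

If the replacement reads consistently higher, I'll report an offset between the setups and keep each ongoing project on a single coil.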